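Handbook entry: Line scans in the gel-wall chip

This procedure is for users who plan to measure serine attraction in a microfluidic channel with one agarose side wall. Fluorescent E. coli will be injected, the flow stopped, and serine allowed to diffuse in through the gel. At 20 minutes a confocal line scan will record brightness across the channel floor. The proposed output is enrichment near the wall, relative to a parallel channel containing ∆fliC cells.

The reference strain cannot swim, yet it is being read right beside a gel. Around agarose plugs in shallow chambers, ∆fliC cells are absent from the adjoining zone at 20 minutes. This is not established for injected chips, but even coverage cannot be assumed, so begin as follows.

1. Run wild type beside a buffer-only wall and matched ∆tsr beside a serine wall. These cells swim without being drawn to the gel, which is what a baseline requires.
2. When first using the chip, load ∆fliC and its parent into separate buffer-only channels. This tests their distribution with no attractant present.
3. Take floor-to-ceiling image stacks at once and after 20 minutes. A single line scan can miss both the true wall position and cells above the floor.
4. Measure any empty strip and omit it from fluorescence ratios, because a denominator near zero produces false enrichment. Do not record the strip as repulsion.
5. Subtract background and divide the test scan by each swimming control's scan, aligned at the true wall so that distances match. Report those ratios.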